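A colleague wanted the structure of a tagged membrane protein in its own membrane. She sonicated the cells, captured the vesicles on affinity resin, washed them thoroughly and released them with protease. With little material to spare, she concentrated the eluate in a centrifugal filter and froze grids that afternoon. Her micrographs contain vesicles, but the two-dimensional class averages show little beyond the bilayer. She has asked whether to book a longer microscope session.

Before booking, she should add a size-exclusion run and freeze the void peak. Even well-washed resin can yield an eluate that images poorly, probably because protease, stray proteins and small fragments raise the background. Her filter concentrated everything above its cutoff along with the vesicles. A sizing column delays small material while vesicles pass around the beads, which can greatly improve contrast and distribution without sorting the vesicles at all.

Working at 4 °C, she should reduce the eluate to 0.5 ml in a 100 kDa filter, spin it at 10,000g for 2 minutes, and inject it onto a Superose 6 Increase 10/300 in elution buffer. She should pool the void, usually at 8.5–9 ml, concentrate it to about 30 µl and make grids immediately. If recovery is poor, very small vesicles may be in later fractions.

The evidence for this step is limited and qualitative. She can test it by also freezing some pre-column eluate at the same vesicle concentration and comparing micrographs and class averages in similarly thick ice.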